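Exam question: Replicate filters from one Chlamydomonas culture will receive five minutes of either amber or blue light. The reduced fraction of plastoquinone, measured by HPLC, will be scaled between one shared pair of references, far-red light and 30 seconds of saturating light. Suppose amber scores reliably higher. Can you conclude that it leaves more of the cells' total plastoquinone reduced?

Model answer: The upper reference is briefer than the treatments, so it may miss material that becomes available slowly. In Chlamydomonas, minutes of light can indeed reduce more plastoquinone than brief saturation does, probably through exchange with stores. This undermines any claim that a score is the literal percentage reduced in the thylakoid.

The question, however, asks only for a ranking of the total reduced fraction. Every sample has the same number subtracted and is divided by the same positive number, which cannot change their order. Any stored plastoquinone that becomes reduced properly belongs in that total.

The conclusion therefore stands without further controls. After five minutes, amber leaves a larger share reduced than blue.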